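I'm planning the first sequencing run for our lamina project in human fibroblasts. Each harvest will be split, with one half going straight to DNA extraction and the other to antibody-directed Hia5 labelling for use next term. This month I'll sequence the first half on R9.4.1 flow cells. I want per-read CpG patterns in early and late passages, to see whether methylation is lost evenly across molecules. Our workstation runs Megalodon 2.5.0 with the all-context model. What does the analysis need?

The half I'm sequencing never meets Hia5. It goes from cells to purified DNA, so these reads will carry no added 6mA, and that settles the choice of caller.

The trouble with Megalodon's all-context model comes when Hia5 has methylated the adenines in the DNA being read. The added 6mA shifts the pore current, and on amplified DNA labelled in vitro the single-read CpG calls end up close to chance. Without the label, those calls are excellent. Whether the sensitivity belongs to neural networks generally or just to this model makes no difference to me, since neither explanation predicts trouble when the label is absent.

So I can work in the ordinary way.

First, I'll extract both passages with the same protocol and prepare libraries without PCR, which would erase the methylation. I'll keep the raw signal files.

Second, I'll run Megalodon with res_dna_r941_min_modbases-all-context_v001.cfg against the human reference, saving the per-read modified-base output.

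Third, I'll keep the 5mC calls at CpGs, applying the same mapping filters and confidence thresholds to both passages. Uncertain calls will count as missing.

Fourth, for each region of interest, I'll keep reads with enough called CpGs and calculate each read's methylated fraction as methylated calls divided by all confident calls.

Fifth, I'll compare the distributions of those fractions between passages, across replicate cultures. An even loss should move the whole distribution downward. A loss confined to some molecules should give a low-methylation tail or a second peak.

Next term's labelled half will go through nanopolish or nanoHiMe, and I'll recall these baseline reads with the same program if I compare the two halves. For this month's question, I need no second caller or Hia5 control series. I'll run Megalodon as installed.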